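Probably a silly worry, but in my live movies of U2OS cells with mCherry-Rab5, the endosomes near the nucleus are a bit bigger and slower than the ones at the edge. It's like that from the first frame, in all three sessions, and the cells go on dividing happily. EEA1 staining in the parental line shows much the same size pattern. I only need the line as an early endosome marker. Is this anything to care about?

No, that's the normal pattern. Early endosomes form small at the periphery, then fuse and grow as they move inward, where they tend to be less mobile. Seeing the same size pattern with EEA1 in the parental cells is the right control for a Rab5 overexpression artefact, and its presence from the first frame argues against light damage. Go ahead and use the line as your marker.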